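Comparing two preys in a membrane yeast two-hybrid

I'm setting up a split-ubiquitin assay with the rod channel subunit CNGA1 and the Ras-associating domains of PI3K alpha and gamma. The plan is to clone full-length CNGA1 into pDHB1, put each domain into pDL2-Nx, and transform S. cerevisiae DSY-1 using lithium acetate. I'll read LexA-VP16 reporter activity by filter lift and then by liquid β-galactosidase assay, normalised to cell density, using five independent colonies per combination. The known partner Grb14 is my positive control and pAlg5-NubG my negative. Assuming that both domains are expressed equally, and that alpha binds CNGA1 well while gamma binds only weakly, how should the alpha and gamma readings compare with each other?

In this assay, binding brings the prey's NubG close to the Cub attached to CNGA1. The reassembled ubiquitin is recognised by cellular proteases, which release LexA-VP16 to enter the nucleus and switch on lacZ. With equal prey expression, stronger binding gives more cleavage and more β-galactosidase.

That depends on the bait being held at a membrane, so it is worth asking whether a mammalian channel might stay in the yeast cytosol and activate the reporter regardless of binding. This is unlikely here. CNGA1 has six transmembrane segments, and pDHB1 adds the yeast Ost4 membrane anchor. The fusion need not reach the cell surface either, since a bait in the endoplasmic reticulum works as long as Cub faces the cytosol, as the CNGA1 C terminus does. Both preys share the same bait, and any self-activation would be evident in your pAlg5-NubG control, while Grb14 shows that the bait can report binding.

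The liquid assay will give the clearer comparison across your five colonies, although the ratio of activities will not equal the ratio of affinities. Alpha should turn blue sooner and more intensely on the filter lift and give clearly higher β-galactosidase activity per unit of cell density. Gamma should give faint or slow colour and a low reading, slightly above or close to the negative control.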